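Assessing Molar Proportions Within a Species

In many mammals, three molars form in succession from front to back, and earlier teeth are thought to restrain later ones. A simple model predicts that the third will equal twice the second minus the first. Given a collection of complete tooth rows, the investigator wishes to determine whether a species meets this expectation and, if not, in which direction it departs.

Treat crown length and crown area as parallel analyses. Selecting just one seems economical, but the sign of the departure can depend on the selection. Every area ratio is a length ratio multiplied by a width ratio, and the two may follow different trends along the jaw. Neither measure is the established standard of accuracy.

Take replicated maximum mesiodistal lengths and buccolingual widths, and use their products as areas. Outline areas may be added for irregular crowns, although whether they remove disagreement with length is untested.

On one fixed set of specimens, obtain D = (M3 − 2M2 + M1)/M1 for each individual under each measure. Place a 95% bootstrap or Bayesian interval around each mean. An interval above zero indicates an excess, one below zero indicates a deficit, and one spanning zero leaves the direction unresolved.

Always name the measure alongside the direction. A general statement about size is warranted only when both show an excess or both show a deficit. Otherwise, study width ratios before suggesting a developmental cause. The prevalence of reversal is unknown, so check each species afresh.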